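Crosses of the mould Neurospora are used to measure how heavily it mutates duplicated DNA during sex. One popular parent hardly does so, probably because of a defective gene, and averaging the two parents understates the usual rate.

Seedling tests are used to find fungal isolates that defeat a canola resistance gene. Certain plant lines express that resistance weakly, for reasons unknown, making isolates appear to have escaped it. Each assay reports a quirk of its standard material as a finding about its subject.

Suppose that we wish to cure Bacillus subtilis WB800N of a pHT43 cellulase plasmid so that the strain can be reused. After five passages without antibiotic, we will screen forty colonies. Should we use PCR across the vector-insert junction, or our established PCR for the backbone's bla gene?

The standard material here is the host, trusted like the fungal parent and the seedlings to add nothing of its own. In fact, WB800N retains a chromosomal pBR322 derivative with bla, the ColE1 origin and disrupted cat. Even cured colonies should amplify bla, and we would discard them all as failures.

Choose the junction assay, with never-transformed WB800N as the negative control and the starting clone as the positive. Because the vector can recombine with the resident sequences, a persistent junction may be chromosomal, and a miniprep is needed to show free plasmid. The marker can also stay behind alone, so keep colonies that have lost both the junction and chloramphenicol resistance.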